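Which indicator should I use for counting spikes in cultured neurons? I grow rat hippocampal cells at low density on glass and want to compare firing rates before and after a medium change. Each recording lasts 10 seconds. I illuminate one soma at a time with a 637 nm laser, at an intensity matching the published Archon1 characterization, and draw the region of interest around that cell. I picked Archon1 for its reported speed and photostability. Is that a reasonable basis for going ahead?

Yes, go ahead with Archon1. Published photostability is a useful guide when your recording resembles the conditions under which it was measured.

It becomes misleading when people carry it over to lamp or LED imaging of tissue and average across large patches. A lamp excites Archon1 weakly, and the average includes everything else that fluoresces. Those recordings can be dim and lose several percent within seconds, possibly because the background fades.

You are recording individual somata under strong red laser light, which is the setting where Archon1 earned its reputation. You have no reason to budget for the drift seen in tissue averages or to reconsider your indicator on that account.

Use your normal analysis. Average the pixels over the soma, subtract a nearby cell-free background, remove any slow trend and detect spikes with a threshold set from the noise. Divide the spike count by the recording time. Keep the laser power and detection settings the same before and after the medium change, and look over the raw traces as usual.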